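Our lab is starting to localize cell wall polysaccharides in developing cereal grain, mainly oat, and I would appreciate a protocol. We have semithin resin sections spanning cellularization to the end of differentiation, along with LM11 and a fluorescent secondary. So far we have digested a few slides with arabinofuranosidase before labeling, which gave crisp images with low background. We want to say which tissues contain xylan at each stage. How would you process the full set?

I would add urea swelling and an alkali treatment, and build your tissue descriptions on those slides. A crisp image can still be incomplete. In differentiated oat, arabinofuranosidase enhances the aleurone and faintly exposes the lobes while leaving three to four subaleurone layers virtually empty. Those same layers give a strong signal after NaOH, most likely because it strips acetyl groups from the xylan.

For each stage, work through the following on consecutive sections.

1. Cover them with 2 M urea for 30 minutes, then wash it out thoroughly with PBS.
2. Treat one set with NaOH at room temperature. A reasonable first try is 0.1 M for 30–60 minutes, but this needs piloting. Adjust both variables until further treatment adds no labeling, and use the least severe such condition that leaves sections whole and on the slide.
3. Treat other sets with arabinofuranosidase or buffer alone. A lichenase set will help reveal interference from mixed-linkage glucan.
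4. Bring all slides to neutral pH with PBS, for instance in three changes of five minutes.
5. Block using 1% BSA in PBS for 30 minutes.
6. Incubate in LM11 diluted in blocker, first for at least an hour at room temperature and then overnight at 4 °C. Wash, add the secondary, wash and mount.
7. Run two controls on unmasked material, one digested with xylanase and one given antibody preincubated with wheat arabinoxylan. Both should be blank.
8. Keep microscope settings unchanged and compare tissue by tissue. An overall gain in brightness can coexist with a region that is still hidden.

Weak maternal tissues, or sparse labeling where chemical analysis finds plenty of xylan, suggest that masking persists. This advice rests on qualitative oat images, so make the same comparison in any other cereal. Avoid equating intensity with content or claiming proof of acetylation, since NaOH also loosens walls and cleaves ferulate esters. Leave it out if you later probe for methylesterified pectin or feruloylated xylan.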